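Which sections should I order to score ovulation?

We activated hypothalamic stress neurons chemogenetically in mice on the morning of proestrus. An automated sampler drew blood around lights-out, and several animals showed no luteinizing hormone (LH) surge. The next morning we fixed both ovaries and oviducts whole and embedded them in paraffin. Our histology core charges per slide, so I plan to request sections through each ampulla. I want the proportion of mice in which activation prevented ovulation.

A section shows only where an oocyte was at fixation, and oocytes occupy the ampulla for just part of their journey. A mouse that ovulated early may have flat evening LH and empty ampullary sections while her oocytes sit deeper in the block. Your order would count her as blocked.

Request serial sections through both entire oviducts. First verify that controls have cumulus-enclosed oocytes in the ampulla. Then, for every empty ampulla, follow the lumen to the uterus, logging each oocyte's location and matching adjacent sections to avoid counting it twice. Flag any series with missing sections, and inspect the ovaries for fresh corpora lutea.

Treat ampullary oocytes as roughly on time and lower ones as suggesting early ovulation. Two complete, empty series mean that no ovulation was detected by fixation, with a delay still possible. Tabulate these categories against surge status.

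Early ovulation after stress is only thinly documented, and location cannot prove an early surge. Fixing tissue earlier in a further cohort would test the timing in your model.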